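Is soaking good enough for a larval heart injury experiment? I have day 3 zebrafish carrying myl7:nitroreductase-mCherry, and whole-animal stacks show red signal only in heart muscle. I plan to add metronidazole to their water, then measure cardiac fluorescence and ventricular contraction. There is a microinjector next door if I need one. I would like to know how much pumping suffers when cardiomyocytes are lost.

Go ahead and bathe them, starting with 5 to 10 mM fresh metronidazole for 24 hours in the dark. Caudal vein injection is worth the effort when the driver also puts nitroreductase in the nervous system, because a bath then damages both populations. Your stacks show expression only in heart muscle, so there is no second population to protect. Include vehicle-treated carriers and drug-treated nontransgenic siblings, the latter to reveal general toxicity. After washout, subtract background, calculate signal loss as 1 − treated mean / vehicle mean, and compare contraction across the groups.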